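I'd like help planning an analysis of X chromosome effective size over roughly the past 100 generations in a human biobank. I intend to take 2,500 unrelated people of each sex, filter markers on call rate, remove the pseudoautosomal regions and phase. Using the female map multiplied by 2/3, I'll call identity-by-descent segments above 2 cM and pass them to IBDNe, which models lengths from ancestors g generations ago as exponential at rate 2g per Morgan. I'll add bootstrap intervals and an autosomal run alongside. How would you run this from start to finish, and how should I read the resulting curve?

The natural reading is that the curve tracks X effective size through time, at about three quarters of the autosomal value if the sexes contribute equally. To get there, I would run it this way:

1. Choose one ancestry group, check genetic sex, and exclude sex chromosome aneuploidies.
2. Apply your marker filters, also dropping markers with excess male heterozygosity. Phase with males haploid.
3. Call segments with hap-ibd on the scaled map, applying the 2 cM threshold on that scale. If males are coded as homozygous diploids, remove their duplicate segments.
4. Give IBDNe the correct pair count for 7,500 X haplotypes, excluding within-person pairs.
5. Divide the X into about six pieces, treated as chromosomes, so that the bootstrap has units to resample.
6. Run the autosomes on the same people with matching settings.

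What could undermine the reading is that 2/3 is only an average. Lineages differ in their number of female meioses, so lengths really follow a mixture of exponentials. That would matter if the spread were large, but an X lineage can never pass through two males in succession, which keeps it tight. The coefficient of variation is roughly 9% for an ancestor 10 generations back and 4% at 50. Deviations in opposite directions largely cancel, changing expected counts by only a few percent at the lengths that carry most of the information. That is small beside the sampling error from one chromosome.

Read broad trends, trusting the first few generations least because relatives were excluded, and expect precision to fade towards generation 100. An X to autosome ratio persistently above 0.75 suggests a larger female effective size, and one below suggests a larger male size, provided the intervals support the difference. The single rate is adequate, and the curve can be read as X effective size.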